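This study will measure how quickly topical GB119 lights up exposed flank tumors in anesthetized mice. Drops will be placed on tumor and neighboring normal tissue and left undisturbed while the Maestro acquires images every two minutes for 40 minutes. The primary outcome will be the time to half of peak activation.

Total Cy5 could misrepresent early activation because intact probe remains present. Activation on tumor also shifts GB119's spectrum, an unexplained effect resting on one qualitative example.

We will therefore unmix tissue, stage and two autofluorescence-corrected references: intact probe from a tube and freshly dosed skin, and activated probe from tumor near 30 minutes. Curves will use the activated component. A separate site with 100-fold excess GB111-NH2 will test enzyme dependence.

We will revert to one baseline-subtracted spectrum only if dropping the intact component leaves tumor, normal and inhibitor curves essentially unchanged.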